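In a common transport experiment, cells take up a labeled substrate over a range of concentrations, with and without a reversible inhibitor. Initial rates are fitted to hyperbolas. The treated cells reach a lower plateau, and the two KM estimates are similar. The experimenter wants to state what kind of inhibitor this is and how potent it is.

Measure full inhibition curves far below, near and well above KM before naming a mechanism. Run them in parallel, with linear uptake and matched preincubation.

The reason follows from the transport cycle. When the return step is slowest, substrate drives transporters from outward rest into the inward state. Give the resting and saturated populations apparent inhibition constants Kic and Kiu:

v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}.

Setting v to half its control value, with θ = [S]/(KM + [S]), gives the equation to fit:

1/IC50 = (1 − θ)/Kic + θ/Kiu.

With a fraction f of Vmax remaining, the same rate law multiplies KM by f + (1 − f)Kiu/Kic. If Kiu is one quarter of Kic, halving Vmax lowers KM by under 40%, which noise easily conceals. Yet IC50 falls about threefold between KM/20 and 5KM.

Report IC50(low)/IC50(high) with its confidence interval. Over that range, expect about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition. Intermediate values suggest mixed binding.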